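Many preparations work best at an intermediate strength and deteriorate when given more.

Chemists see this when converting ketones in river organic matter to amines so that they can be counted. Raising the reagent dose first improves labelling and then, for reasons still unknown, reduces it. An overdosed sample can be mistaken for an underdosed one.

Nanofabricators see it when gold particles etch silicon films on oxide. A peroxide level suited to thick silicon carves slits, probably by sustaining lateral etching after downward progress stops. Round pores need roughly tenfold less. Neither a poor label nor a poor pore shows that the method itself is unsuitable.

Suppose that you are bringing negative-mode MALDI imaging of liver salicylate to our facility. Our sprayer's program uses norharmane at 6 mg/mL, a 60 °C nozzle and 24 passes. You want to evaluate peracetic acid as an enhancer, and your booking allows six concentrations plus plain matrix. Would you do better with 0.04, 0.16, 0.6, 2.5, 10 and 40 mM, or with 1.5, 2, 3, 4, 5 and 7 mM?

The first list buys breadth by leaving large gaps, and a response that turns downward can have its maximum inside one. Your additive is the counterpart of the labelling reagent or the peroxide, and ion intensity is your product. The resemblance is one of pattern, but it warns that you could underestimate the gain and discard the additive. Nor can you borrow the etchers' tenfold cut, which could take you from too much to too little.

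With 10 mg/mL norharmane, salicylate benefits only near 5 mM. A fifth of that does little, and double is worse than none, probably partly because crystals grow larger and less even. We suspect a similarly tight window with our program. Keeping the same additive-to-matrix ratio suggests 3 mM, but that scaling is untested, so book the second list, which covers both values.

Bring triplicate untreated sections for each condition, with equal droplets of 1 mM salicylate dried onto them. After spraying, compare m/z 137.02 with the plain control and examine the crystals on the liver under polarised light. Select a fine, uniform coating whose improvement exceeds the scatter, and take the weaker mixture if two perform alike.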